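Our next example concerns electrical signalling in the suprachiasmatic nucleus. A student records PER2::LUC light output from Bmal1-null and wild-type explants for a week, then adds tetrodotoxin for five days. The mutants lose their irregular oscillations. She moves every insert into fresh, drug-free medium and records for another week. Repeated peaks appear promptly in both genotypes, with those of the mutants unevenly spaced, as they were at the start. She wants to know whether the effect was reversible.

Compare each slice's peaks after washout with its own baseline. Subtract the slow drift, confirm that there are several peaks beyond the one that can follow a medium change, and measure the intervals between them. If they resemble the pretreatment intervals, score the slice as recovered. Uneven spacing is normal in these mutants, whose cycles average around 18 hours, so do not demand a regular 24-hour rhythm.

There is a setting in which a single medium change misleads. Following days in the cAMP pathway inhibitors MDL-12,330A or H-89, Bmal1-null slices tend to remain arrhythmic until the medium is replaced again, although wild types restart at once. With those drugs, you would schedule another transfer and more recording before interpreting a flat trace.

But look at what she added. It was tetrodotoxin, and both genotypes resume cycling as soon as it is removed, just as her traces show. One washout is enough here. She should report the fraction of slices that recovered in each genotype and conclude that the suppression was reversible.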